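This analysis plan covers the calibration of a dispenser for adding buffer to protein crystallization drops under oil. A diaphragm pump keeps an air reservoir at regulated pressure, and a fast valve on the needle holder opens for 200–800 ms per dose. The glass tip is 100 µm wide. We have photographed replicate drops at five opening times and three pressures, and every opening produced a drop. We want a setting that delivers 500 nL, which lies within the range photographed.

Each drop forms when the valve connects the needle to air that is already pressurized. Liquid then flows at a nearly steady rate until the valve closes, so volume should grow about linearly with opening time.

Calibration is less straightforward when a pulse of a few milliseconds starts the pump motor itself. Much of that pulse is probably spent building enough pressure to push the meniscus out, and maximum drive with very short pulses tends to give the smallest repeatable dose. Here the reservoir is charged beforehand, so motor start-up plays no part, and we will calibrate in the ordinary way.

We will convert each diameter with V = πd³/6 and calculate the mean and standard deviation at every setting. For each pressure, we will fit V = a + bt, where t is opening time, and inspect the residuals. The required time is t = (500 nL − a)/b. We will favor a moderate or low pressure that places this time inside the measured range without jetting, then verify the dose on a new set of drops.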